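Give a Streptomyces bacterium a second copy of its antibiotic-making genes, and its yield may climb. Two copies seem better than one. Yet a lone copy moved to the same insertion site can sometimes do just as well, possibly because that stretch of chromosome favours expression. Adding something always means putting it somewhere, and a comparison with no addition measures both acts together.

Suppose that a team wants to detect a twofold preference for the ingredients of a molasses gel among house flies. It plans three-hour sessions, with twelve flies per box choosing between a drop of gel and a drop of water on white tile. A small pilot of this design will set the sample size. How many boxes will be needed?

Here, too, the addition brings a second change with it, and the measured effect will include both. The molasses corresponds to the extra genes, and the durable, glistening lump to their new address. Another fly, Drosophila suzukii, visits plain agar far more than water, sometimes about as often as real bait. If house flies behave similarly, the pilot will exaggerate the ingredients' effect, and no number of boxes will correct it.

The team should change the pilot before calculating anything. Some boxes should offer bait beside an equal drop of plain agar that lasts all three hours. Others should offer agar beside water, to measure the response to a foodless lump. The sample size should then come from the box-to-box variation in the bait-versus-agar pairing alone.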